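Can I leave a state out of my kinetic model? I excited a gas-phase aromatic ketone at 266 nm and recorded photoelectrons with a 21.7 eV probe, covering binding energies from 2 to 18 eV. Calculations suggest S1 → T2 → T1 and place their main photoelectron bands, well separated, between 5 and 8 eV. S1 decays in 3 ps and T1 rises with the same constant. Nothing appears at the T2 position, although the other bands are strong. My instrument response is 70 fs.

Your 21.7 eV photon exceeds the binding energy of every predicted band by more than 13 eV, and your recorded window includes them all. An absent intermediate can be deceptive when its hole lies so deep that removing the excited electron leads to a cation state the probe cannot reach. That is a particular concern with low-energy probes and triplets having no low-lying singlet counterpart. Here the T2 channel is comfortably open, and its band should be clear of its neighbors.

So yes, use the simpler model. Fit S1 → T1 with sequential kinetics convolved with your 70 fs response, sharing the time constant between the two regions, and inspect the residuals. The matching decay and rise already indicate that little population waits between them.

Report 3 ps as the effective time for T1 formation. State that T2, if it participates, empties much faster than it fills, and that these data cannot distinguish that route from direct crossing. For an upper limit, insert T2 and lengthen its lifetime until the predicted lag in T1 conflicts with your data. You need no additional probe.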